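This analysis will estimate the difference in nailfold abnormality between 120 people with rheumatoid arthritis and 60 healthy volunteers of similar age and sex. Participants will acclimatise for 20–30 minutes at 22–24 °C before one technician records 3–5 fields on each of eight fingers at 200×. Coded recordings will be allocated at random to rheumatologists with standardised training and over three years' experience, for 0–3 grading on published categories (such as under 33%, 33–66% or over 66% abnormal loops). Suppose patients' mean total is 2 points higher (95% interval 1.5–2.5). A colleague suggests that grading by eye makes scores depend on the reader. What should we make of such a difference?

The difference will be read as evidence that people with rheumatoid arthritis have more nailfold abnormality than comparable healthy volunteers, by about 2 points on average, with 1.5 to 2.5 being compatible with the data.

Readers will differ somewhat in how they grade borderline fields. To create a group difference, however, stricter readers would have to receive a substantially greater share of patients' recordings, or readers would have to know the diagnosis and grade accordingly. Random allocation spreads strict and lenient readers across both groups, making a large imbalance among 180 participants unlikely, and coding conceals the diagnosis. Shared training and published categories further limit disagreement, while one technician and a common acclimatisation procedure keep the recordings comparable.

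The remaining reader variation mainly adds scatter to individual scores. That scatter already contributes to the width of the interval, whose lower limit is well above zero. Grading by eye therefore does not explain the difference, and we will report the estimate and its interval as planned.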